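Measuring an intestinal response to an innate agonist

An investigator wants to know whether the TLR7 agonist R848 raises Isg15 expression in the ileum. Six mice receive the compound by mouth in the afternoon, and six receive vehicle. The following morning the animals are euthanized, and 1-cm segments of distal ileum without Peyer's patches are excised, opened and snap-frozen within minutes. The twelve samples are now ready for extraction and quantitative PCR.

Before extracting any tissue, consider whether it still contains the cells that were exposed. Ileum maintained overnight in culture sheds villi into the medium, and these must be recovered as a separate sample because they may carry a response that the remaining wall lacks. In this experiment, the night passed with the intestine inside the animal. The segments were frozen with their villi attached, and there is no culture medium to recover. Ordinary whole-segment extraction is appropriate.

1. Keep the samples on dry ice, and arrange the work so that every extraction batch includes both groups.
2. Transfer each segment into a guanidinium lysis buffer without allowing it to thaw, and homogenize it completely.
3. Purify the RNA with a DNase treatment, then measure its concentration and check its integrity.
4. Reverse-transcribe an equal mass from every sample. Include controls without reverse transcriptase.
5. Amplify Isg15 and a reference gene in technical replicates, alongside no-template controls. Confirm that both assays have efficiencies near 100% and that treatment does not shift the reference.
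6. Average the technical replicates and calculate ΔCq = Cq(Isg15) − Cq(reference) for each mouse.
7. Subtract the mean vehicle ΔCq from the mean treated ΔCq to obtain ΔΔCq. The fold change is 2^−ΔΔCq.
8. Compare the groups on the ΔCq scale, for example with Welch's t test, and convert the confidence limits into fold changes. Each group has six replicates, since the mouse is the experimental unit.

The result describes the average expression across the full thickness of patch-free ileum at the time of collection. If Isg15 is unchanged, the usual follow-up questions apply: whether the compound was active, whether the dose was sufficient, and whether expression peaked before the animals were sampled.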